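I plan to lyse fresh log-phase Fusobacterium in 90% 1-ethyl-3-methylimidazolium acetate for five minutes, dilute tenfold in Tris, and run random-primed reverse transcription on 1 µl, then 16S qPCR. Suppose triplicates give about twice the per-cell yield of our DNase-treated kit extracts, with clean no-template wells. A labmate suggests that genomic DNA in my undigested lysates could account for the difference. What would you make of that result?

I'd start with what a log-phase Fusobacterium cell contains when the ionic liquid reaches it. It has been making protein rapidly, so it holds roughly thousands to tens of thousands of ribosomes, each with one 16S rRNA. It has only about five 16S genes per chromosome, or perhaps ten to twenty per cell during replication. Those genes will be in my lysate and can amplify, so my labmate's mechanism is real.

To double the signal, though, DNA would have to supply as much template as all the cDNA from the kit extract. Even if extraction and reverse transcription together captured only a tenth of 10,000 rRNAs, I would have 1,000 cDNA copies against a few tens of DNA strands. That is a few percent. DNA would explain the difference only if my RNA yield were disastrously low, around a few tens of copies per cell.

Could the cells lose that much RNA during handling? As anaerobes, they will be stressed by air during harvesting, but ribosomes are fairly stable over minutes, and prompt lysis in concentrated ionic liquid leaves little time for a response. Any degradation after dilution, or inhibition of reverse transcriptase by carried-over ionic liquid, would tend to lower my yield, so neither readily explains a gain. Meanwhile, a kit can easily lose half its RNA through incomplete lysis, binding, DNase treatment and elution.

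I would therefore read the result as about twice as much amplifiable 16S rRNA recovered per cell, most likely because direct lysis avoids purification losses, with genomic DNA a minor contributor. Clean no-template wells don't address that DNA, so I would document it with a no-reverse-transcriptase reaction on the same lysate. I'd expect it to come up roughly five to ten cycles later, whereas my labmate's explanation requires a gap of only about one cycle.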